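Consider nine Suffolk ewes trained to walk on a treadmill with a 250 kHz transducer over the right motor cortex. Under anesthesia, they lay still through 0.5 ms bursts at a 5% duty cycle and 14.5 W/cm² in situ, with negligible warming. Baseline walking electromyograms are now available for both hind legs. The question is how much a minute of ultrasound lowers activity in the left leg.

Approximately, measured change = disturbance activity − suppression + noise. Anesthesia hides the first term, so earlier stillness cannot establish that it is zero. Awake, most ewes may flinch or shake their heads, overwhelming suppression of several percent.

Isolating suppression therefore requires removing disturbance beforehand. Apply about ten seconds of ultrasound to each ewe, decrease the intensity if she reacts, and repeat until she does not. Roughly a third of the original, near 5 W/cm², is a tentative expectation. Measure at her own level, where a reversible decrease can still emerge against matched controls.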